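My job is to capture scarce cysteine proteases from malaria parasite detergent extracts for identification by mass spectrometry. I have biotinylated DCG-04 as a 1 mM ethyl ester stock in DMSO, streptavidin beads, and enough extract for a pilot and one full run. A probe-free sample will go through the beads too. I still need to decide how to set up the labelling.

Proteins that stick to beads are the usual headache, but the probe-free sample will expose those. What gives me pause is that my reagent comes in a form intended for delivery into cells, and I'll have broken them all. A compound that counts on cellular enzymes to unmask it may remain masked in an extract, and so may choose its partners differently.

For this probe, the mask is the ester beside the epoxide. Unhydrolysed probe can tag many proteins that aren't active proteases, probably because the free carboxylate is what helps orient it in the active site. Those proteins would carry biotin, survive my washes, and be absent from the probe-free control. They would look like hits and could crowd out the scarce ones. Adding more probe might only worsen that.

I'll therefore label with the free acid. Just beforehand, I'll mix one volume of stock with eight of water and one of 100 mM NaOH, and leave it for an hour. It goes into extract at 1 µM, in 50 mM sodium acetate, pH 5.5, with 2 mM DTT, for another hour. The buffer will absorb the 0.1 mM NaOH carried over.

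I can't put a number on the benefit, so the pilot will be a streptavidin blot of both forms, with and without 10 µM E-64 pretreatment. If the acid keeps the competed bands and reduces the rest, I'll scale it up, and accept only identifications that E-64 suppresses.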